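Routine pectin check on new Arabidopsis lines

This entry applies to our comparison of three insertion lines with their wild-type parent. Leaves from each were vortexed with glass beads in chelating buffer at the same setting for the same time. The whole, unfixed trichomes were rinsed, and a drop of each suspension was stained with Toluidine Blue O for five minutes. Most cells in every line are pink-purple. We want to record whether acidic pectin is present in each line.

These colours arise when dye reaches acidic pectin in the wall and binds to it. Access is slow in gently stirred trichomes, which can look clear at five minutes and need about an hour. Our samples were vortexed, and such cells stain promptly, probably because they are injured. The usual five-minute reading therefore stands.

1. For repeats, mix 20 µL of suspension with 20 µL of 0.02% (w/v) aqueous dye and wait five minutes, so that every line receives equal exposure at 0.01%.
2. Mount in water and use brightfield, because the hue carries the information.
3. Tally whole trichomes as pink-purple, blue-green, mixed or faint/unstained, and divide by all cells viewed, since dropping pale ones would inflate the positive share.
4. Pass over clinging clumps, because they are probably leaf debris.
5. Record acidic pectin as present in all four lines, because even or speckled pink-purple indicates it. Do not infer equal amounts, since this test is qualitative.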